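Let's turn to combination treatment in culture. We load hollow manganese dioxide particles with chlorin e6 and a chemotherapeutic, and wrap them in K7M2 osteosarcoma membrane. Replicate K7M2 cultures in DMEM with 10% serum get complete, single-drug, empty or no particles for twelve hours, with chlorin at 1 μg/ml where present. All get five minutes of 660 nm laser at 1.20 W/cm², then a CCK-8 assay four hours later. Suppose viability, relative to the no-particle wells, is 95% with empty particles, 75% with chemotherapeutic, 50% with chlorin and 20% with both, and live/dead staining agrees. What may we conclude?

The light dose is 1.20 W/cm² for 300 seconds, or 360 J/cm², which is large enough to raise the question of direct laser injury. However, cells and medium absorb weakly at 660 nm. A few millimetres of medium absorbing roughly 0.1 to 1% would warm by about 0.3 to 3°C even without cooling, well short of what kills in five minutes. Manganese dioxide absorbs more, but irradiated empty particles cost only 5% viability, and chlorin at about 1.7 μM adds little heat. Because the reference wells were also irradiated, light alone cannot reasonably explain the fall to 50% or 20%.

Such a dose may bleach chlorin or consume local oxygen faster than it is replaced. Either would cap photodynamic killing, but both chlorin groups face the same exposure, so their comparison holds. Particle interference with CCK-8, or temporary metabolic suppression, would have to account for tens of percentage points, which the empty control and agreeing live/dead stain make unlikely.

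Independent action, counting the carrier's effect once, predicts viability of 0.75 × 0.50 / 0.95, or about 39%. The observed 20% is roughly half that.

Under this irradiation, the carrier is therefore nearly harmless, each payload kills cells, and the combination kills substantially more than either alone, with chlorin most plausibly acting photodynamically. Given matched payload doses, the result also exceeds Bliss independence, supporting synergy in that sense at this dose and time. A broader synergy claim would need dose-response curves, and these groups do not isolate any benefit from membrane targeting or oxygen generation.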